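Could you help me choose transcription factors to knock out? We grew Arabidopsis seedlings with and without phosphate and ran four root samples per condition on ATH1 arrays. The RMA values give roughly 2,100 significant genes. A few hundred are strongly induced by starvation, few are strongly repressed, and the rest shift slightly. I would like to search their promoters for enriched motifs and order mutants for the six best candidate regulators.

Check the RMA values for intensity-dependent skew, and correct any you find, before searching a single promoter. Lopsided induction like yours seems especially prone to leaving such distortion, which makes unchanged, low-variance genes significant. They could be most of your list, and your motifs might then merely mark abundant or scarce transcripts.

1. Remove control probe sets from the log2 matrix, leaving N rows. Give each row a reference r, its mean after dropping the two highest and two lowest of its eight values.
2. Plot the starved-minus-fed difference in means against their average, with a lowess curve. Also plot M = x − r against A = (x + r)/2 for each array's values x. Look for tilts, arches or S shapes, particularly with hits following the bends. If everything lies along zero, keep your list.
3. Otherwise, rank the rows within each array and discard the (N − 5000)/4 with the greatest rank variance across all eight. Do four rounds in total, re-ranking the survivors each time, because induced genes displace the ranks of unchanged ones.
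4. For each array, fit a lowess curve f(A) to M with span 0.25, using only the remaining 5,000 rows. A fit to every gene could erase real starvation responses. Check that each curve tracks its points, and widen the span toward 0.5 if coverage is patchy, watching the extremes.
5. Interpolate for all rows and replace x with x − f(A).
6. Confirm that the plots flatten and average replicate variance drops. Retest and compare the lists.
7. Search the corrected induced and repressed lists separately, against a background of root-expressed genes, and choose mutants from those results.

This requires many unchanged genes at all intensities, and it cannot recover a uniform shift or remove gene-specific batch effects. Genes that drop out are doubtful rather than disproved, so check any that matter by qPCR.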